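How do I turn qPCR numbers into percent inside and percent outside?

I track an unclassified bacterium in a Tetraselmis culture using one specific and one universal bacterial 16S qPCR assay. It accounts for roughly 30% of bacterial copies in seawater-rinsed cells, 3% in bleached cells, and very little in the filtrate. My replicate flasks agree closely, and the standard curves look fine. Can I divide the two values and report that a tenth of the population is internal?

Best answer: No, that division does not measure the internal share, even with absolute copy numbers. A bacterium that lives inside algae can show a roughly tenfold drop after bleaching. Hypochlorite might damage DNA within the host, which would affect qPCR as well as sequencing. The bacterium might also multiply internally but have a more numerous stage outside. Either effect would repeat in every flask, so agreement among replicates does not help.

What you can report today is this: "The taxon was closely associated with the alga, making up about 30% of bacterial 16S copies after rinsing and 3% after bleaching. Its location is unresolved, since the decline is compatible with surface attachment, an intracellular bacterium with an extracellular stage, or loss of internal DNA."

To get further, work through these steps.

1. Base the association on its enrichment in rinsed cells over filtrate.
2. Place its 16S sequence in a tree. Membership of an obligately intracellular group favors internal replication.
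3. Run 18S sequencing in case another eukaryote is the host.
4. Do taxon-specific fluorescence in situ hybridization (FISH) alongside an antisense control. This is the deciding step. Use orthogonal views of confocal stacks to distinguish internal from wall-bound signal, and confirm by transmission electron microscopy if possible.
5. Score many cells, as most may be empty. With digital PCR and FISH flow cytometry, calculate bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). Attached bacteria count toward this figure.
6. Repeat across the growth curve, since relative abundance can shift severalfold.

The evidence behind this caution is narrow, and internal DNA damage remains a hypothesis, so there is no correction factor. Your images may well show an ordinary surface bacterium, since bleach removes those too.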